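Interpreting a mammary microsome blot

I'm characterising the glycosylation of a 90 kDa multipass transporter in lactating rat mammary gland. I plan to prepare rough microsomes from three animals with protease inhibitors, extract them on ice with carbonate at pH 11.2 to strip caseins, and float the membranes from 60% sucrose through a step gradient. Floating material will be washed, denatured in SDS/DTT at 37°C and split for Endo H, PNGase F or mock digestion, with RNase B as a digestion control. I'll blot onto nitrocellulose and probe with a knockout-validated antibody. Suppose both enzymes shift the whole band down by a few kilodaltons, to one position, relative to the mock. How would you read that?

The shift reports which glycans each enzyme can remove from the molecules in your fraction. PNGase F removes essentially all mammalian N-glycans, whereas Endo H removes high-mannose and many hybrid chains. Convergence on one position therefore suggests that all the detectable chains are Endo H-sensitive, since the single sugar Endo H leaves behind would not be resolved. A few kilodaltons corresponds to roughly one or two chains.

Proteolysis is an unlikely explanation, because two different enzymes give the same product while the mock stays put. Incomplete digestion is also unlikely when the whole band moves, and RNase B checks enzyme activity. Knockout validation and casein stripping argue against an abundant milk protein masquerading as the transporter. Cold carbonate should leave N-glycans intact, and denaturing at 37°C limits aggregation of a multipass protein.

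The main risk is extending the result to the whole gland. Rough microsomes are selected for endoplasmic reticulum, where newly made glycoproteins are Endo H-sensitive whatever their eventual destination. You could therefore see this same blot whether the transporter resides there or most of it carries complex glycans at the plasma membrane, in material you discarded. Carbonate extraction and flotation support membrane integration, but cannot restore that missing population. The absence of a resistant band fits a clean preparation just as well as a protein that never matures.

I would conclude, with good confidence, that the transporter recovered in rough microsomes is N-glycosylated with Endo H-sensitive, probably high-mannose chains, as expected for an endoplasmic reticulum pool. That does not establish residence or retention there. Before describing its glycosylation in the gland as a whole, I would make one addition: run the same three digests on total membranes from the same tissue, looking for a form that resists Endo H but shifts with PNGase F.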